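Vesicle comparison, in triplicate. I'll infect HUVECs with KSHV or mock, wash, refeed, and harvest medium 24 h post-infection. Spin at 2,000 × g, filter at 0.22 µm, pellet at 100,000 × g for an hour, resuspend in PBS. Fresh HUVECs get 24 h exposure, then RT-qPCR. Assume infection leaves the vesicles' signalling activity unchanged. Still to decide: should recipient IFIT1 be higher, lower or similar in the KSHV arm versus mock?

The first thing I'd check is whether virus comes along with your vesicles. KSHV virions are roughly 150–200 nm across, so some would pass the filter, and those would pellet at 100,000 × g. However, KSHV mostly enters latency in HUVECs, and any appreciable progeny generally takes about 48 hours or more. At 24 hours, the main source would be leftover inoculum.

As a rough estimate, start with 1–10 infectious units per cell and let 0.1–1% reach the new medium after thorough washing. If a tenth to a third of that survives a day at 37°C, filtration and pelleting, you have about 0.0001–0.03 units per donor cell. Defective particles add to this, but KSHV is a weak interferon inducer that carries its own antagonists. A clear IFIT1 rise would probably need a substantial fraction of recipients to encounter virus, which is unlikely without poor washing or pooling many donors onto few recipients.

Soluble interferon is the other possible passenger, but a protein of about 20 kDa barely sediments in an hour. Leaving roughly 20 µl from 10 ml of supernatant, then diluting into 1 ml of recipient medium, cuts its concentration fiftyfold from a probably low starting level.

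Infection could also change vesicle yield. If your assumption covers the whole preparation, that is already accounted for. If it means activity per vesicle, match doses by particle count.

On your assumption, expect recipient IFIT1 to be similar in the KSHV and mock arms, probably near baseline in both.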